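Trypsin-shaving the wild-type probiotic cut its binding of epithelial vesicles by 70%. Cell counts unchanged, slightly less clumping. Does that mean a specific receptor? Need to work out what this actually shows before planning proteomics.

No. It suggests that binding depends largely on trypsin-sensitive surface proteins, but that could mean one receptor, several adhesins, lectins that bind common glycans or general protein stickiness. Stable counts argue against cell loss, and slightly less clumping is unlikely to explain the whole drop.

Before proteomics, I'd do these in order:

1. Rule out trypsin carryover, which could digest the vesicles' own proteins. Wash well, add soybean trypsin inhibitor, and compare with mock-treated cells and cells given pre-inhibited trypsin.
2. Measure binding on single cells by flow or microscopy to remove the clumping effect. Include propidium iodide, since unchanged counts don't prove intact membranes.
3. Titrate the vesicles, then compete with a 10- to 50-fold excess of unlabelled epithelial vesicles, unrelated vesicles or plain liposomes. Saturation and selective competition support specific recognition, while equal competition suggests general membrane binding.
4. Repeat in 300 to 500 mM NaCl. A large drop points to a substantial electrostatic contribution.
5. Try 50 mM methyl-α-D-mannopyranoside, since some lactobacilli probably hold vesicle glycoproteins through mannose-binding lectins. A drop that the same concentration of galactose doesn't cause would put lectins on your shortlist, though no effect leaves other sugar specificities open.

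If the effect survives the first two checks, proteomics is worthwhile. Use a short shaving time course, such as 5, 15 and 30 minutes, with three independent cultures and no-trypsin supernatants to control for leakage. Prioritise proteins released as binding falls, or enriched by a vesicle pull-down from surface extract. Calling one a receptor then takes a knockout that loses binding and complementation that restores it.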